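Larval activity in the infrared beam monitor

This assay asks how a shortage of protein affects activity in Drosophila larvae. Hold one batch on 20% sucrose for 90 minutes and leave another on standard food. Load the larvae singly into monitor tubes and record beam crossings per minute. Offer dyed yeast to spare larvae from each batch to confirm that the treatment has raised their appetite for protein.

1. Measure drinking in both batches. This much sucrose makes larvae thirsty as well as protein-deprived, roughly doubling their water intake.
2. Give some treated larvae 15 minutes on plain water, which relieves thirst without supplying protein.
3. Run them beside fed larvae and larvae still on sucrose. Expect crawling to return to about normal. If crossings follow, attribute the extra activity to water balance.
4. Repeat the yeast test after water too, because each readout needs its own rescue. A raised yeast appetite cannot tell you why crossings increased.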